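Anyone targeting particles to the human receptor EGFR would assume that ordinary hamster cells make a blank control. Yet these cells can show weak receptor-dependent delivery, probably because the targeting antibody recognises their own EGFR. That signal gets charged to nonspecific uptake of the particles.

Cancer researchers can be similarly misled. Chemotherapy usually breaks cultured cells' ribosomal RNA into a smear, but unnoticed Mycoplasma infection can, by an unknown route, give sharp bands that suggest precise cutting. In both cases, something already in the cells is credited to what the experimenter added.

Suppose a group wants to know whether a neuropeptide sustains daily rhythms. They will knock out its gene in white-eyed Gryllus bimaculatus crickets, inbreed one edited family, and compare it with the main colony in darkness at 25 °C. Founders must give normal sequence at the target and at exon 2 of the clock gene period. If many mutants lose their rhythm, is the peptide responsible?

Again, familiar material is assumed to bring nothing of its own, so whatever it brings will look like a result. The colony corresponds to the cells, and the edit to the particles or drug. Here, though, the stock's contribution is an absence, which cannot be blocked or cured. White-eyed crickets can carry a large period deletion that mimics a clock knockout. Inbreeding could make it homozygous, handing the peptide a role it doesn't have.

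Normal sequence offers no protection: the deletion removes exon 2, so a carrier's read comes entirely from its good chromosome. The group should regard repeated amplification failure in sound DNA as a possible homozygous deletion, and test every founder by digital PCR against a single-copy autosomal gene. Exon 2 ratios should be near 0.5 in carriers and 1 in intact animals. Only the latter should found the mutant and control families.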